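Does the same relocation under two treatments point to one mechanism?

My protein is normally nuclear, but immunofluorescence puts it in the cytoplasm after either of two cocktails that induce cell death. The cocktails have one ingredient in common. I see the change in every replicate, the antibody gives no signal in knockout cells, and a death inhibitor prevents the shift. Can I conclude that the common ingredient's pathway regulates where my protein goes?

Best answer: Those observations would also fit nonspecific release from dying nuclei, which a death inhibitor could equally prevent. A protein can even leave selectively under one cocktail and nonspecifically under another. TNF plus Smac mimetic releases RARγ while RARα stays nuclear, yet TNF plus cycloheximide and z-VAD releases both.

Pick a soluble nuclear protein resembling yours in size and resting location, ideally a paralog that doesn't share the proposed regulation. Avoid histones and lamins, which leaky nuclei can retain. Image the pair under both cocktails, with matching cells, labeling and timing, starting before rupture. After background subtraction, divide integrated cytoplasmic intensity by cytoplasmic plus nuclear intensity. Compare changes with the scatter among untreated replicates, and confirm by fractionation.

Read each cocktail independently. Where your protein moves alone, report selectivity relative to that partner, then test single ingredients, inhibitors and genetic perturbations. Where both move, report that release isn't specific to yours. A single partner cannot reveal why they moved, so test an inert nuclear reporter before calling it leakage.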